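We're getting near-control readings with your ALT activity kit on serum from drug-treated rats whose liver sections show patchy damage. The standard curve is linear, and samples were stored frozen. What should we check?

My first suspicion is activity lost in storage, since ALT tolerates repeated thawing and prolonged storage at -20°C poorly. A linear pyruvate standard curve only validates detection, so run the kit's enzyme control alongside fresh, known-high serum, and send a few study samples to a clinical analyzer.

If the controls fail, replace the substrate and check incubation temperature. If only the analyzer finds high ALT, dilute samples five- to tenfold and read kinetically, because very active serum can plateau before your first reading.

If both methods read low, suspect storage or timing. Next time, assay fresh serum or single-use aliquots kept at -80°C, and include bleeds 24 and 48 hours after dosing begins, since lesions outlast the ALT peak. GLDH or miR-122 can help if ALT stays flat.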